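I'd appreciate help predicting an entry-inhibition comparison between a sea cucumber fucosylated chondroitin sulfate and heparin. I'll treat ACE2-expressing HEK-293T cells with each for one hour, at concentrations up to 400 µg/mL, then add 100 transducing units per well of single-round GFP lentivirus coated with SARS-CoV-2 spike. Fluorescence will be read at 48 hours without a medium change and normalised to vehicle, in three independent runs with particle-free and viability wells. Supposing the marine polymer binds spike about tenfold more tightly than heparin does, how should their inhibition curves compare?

Both polymers act as soluble decoys, binding spike and competing with the cell-surface heparan sulfate that helps particles attach before they engage ACE2. Tighter binding should therefore give the same inhibition at a lower concentration.

Because the compounds stay on for 48 hours, it is reasonable to ask whether they could lower GFP at a later step. Polyanions can inhibit reverse transcriptase in a tube, but here they would have to reach the cytosol or nucleus in useful amounts. These large, highly charged chains cross membranes very poorly, and what the cells take up stays mostly in endosomes. They also absorb essentially no light at GFP's wavelengths, and your viability wells will reveal any general harm. Effects after entry are therefore unlikely to move either curve appreciably.

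The potency ratio need not reproduce the affinity ratio exactly, since particles attach through many spikes at once and the polymers may differ in chain length. Compare them in the same concentration units used for the binding estimate. Tighter binding also need not deepen maximal inhibition, because some entry through ACE2 can occur without heparan sulfate.

Expect both compounds to reduce GFP in a dose-dependent way, with the fucosylated chondroitin sulfate curve shifted to the left of heparin's. Its IC50 should be roughly an order of magnitude lower, with the largest separation at intermediate doses and the curves drawing together near the top of the range.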